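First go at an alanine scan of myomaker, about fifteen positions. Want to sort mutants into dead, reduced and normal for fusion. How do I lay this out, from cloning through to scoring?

1. Make the mutants by site-directed mutagenesis in a retroviral IRES-GFP vector and sequence each. Leave myomaker untagged, since tags can impair it.
2. Transduce myomaker knockout C2C12 cells at matched GFP levels, with wild type and empty vector on every plate. Fibroblasts expressing myomerger are an alternative.
3. Differentiate near confluence in 2% horse serum for four days, using triplicate wells in three independent experiments.
4. Stain for myosin and nuclei, then score blind the fraction of myosin-positive cells' nuclei in myotubes with three or more.
5. Scale empty vector to 0% and wild type to 100%. Set cutoffs beforehand, such as dead below 10%, reduced at 10 to 70% and normal above that.
6. Before calling a mutant dead, retest it and wild type without IRES-GFP. The cassette can hide weak fusion in transient transfections, and might here too.
7. Check expression and localisation of defective mutants by antibody, since GFP won't reveal low myomaker levels or misfolding.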